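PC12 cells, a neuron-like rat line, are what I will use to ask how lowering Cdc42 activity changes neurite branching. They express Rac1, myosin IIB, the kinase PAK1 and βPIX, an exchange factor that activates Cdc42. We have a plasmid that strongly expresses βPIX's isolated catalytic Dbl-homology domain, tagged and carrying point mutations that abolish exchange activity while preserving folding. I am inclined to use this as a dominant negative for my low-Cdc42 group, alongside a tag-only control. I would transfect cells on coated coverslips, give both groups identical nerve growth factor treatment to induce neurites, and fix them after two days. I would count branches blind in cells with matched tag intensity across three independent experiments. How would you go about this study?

A dominant negative has to take something away from the normal protein, so the first question is what your fragment would bind during those two days. It lacks the SH3 domain that binds PAK1, along with the regions for GIT binding and dimerization, so it cannot compete for those partners. It might hold some Cdc42, but mutations that abolish exchange often weaken that contact, and preserved folding does not guarantee an effective trap.

Another partner remains available. Nonmuscle myosin II, including IIB, binds the Dbl-homology domains of βPIX and related exchange factors and restrains their activity. That binding is reversible. Whenever an endogenous factor lets go, your abundant, folded fragment could take its place, leaving a fully competent enzyme free, though findings on such release vary from lab to lab. Your supposed low-Cdc42 group could then have more active Cdc42, Rac1 and PAK1. I cannot be sure of the net direction, since the mutations might also affect myosin binding, but the risk of a reversed effect is substantial. Even successful βPIX inhibition would be ambiguous, because βPIX also activates Rac1, which itself influences branching.

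Tag effects and uneven expression worry me much less, since your tag-only control and intensity matching address them, although neither reveals which way Cdc42 activity moved. Nerve growth factor also activates Cdc42 and Rac1, but identical treatment makes that a shared background. Your blind scoring and three independent experiments can stay as they are.

I would replace the fragment with a tagged short hairpin construct against Cdc42 itself, compared with a non-targeting hairpin. Allow two to three days for depletion before adding nerve growth factor, then count branches per unit neurite length so that shorter neurites do not masquerade as reduced branching. Take two precautions. Measure GTP-bound Cdc42 and Rac1 in parallel, stimulated cultures enriched for transfected cells, to confirm a selective fall in Cdc42 activity. Then rescue with modestly expressed, hairpin-resistant Cdc42, so that you can attribute any branching change to its loss.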